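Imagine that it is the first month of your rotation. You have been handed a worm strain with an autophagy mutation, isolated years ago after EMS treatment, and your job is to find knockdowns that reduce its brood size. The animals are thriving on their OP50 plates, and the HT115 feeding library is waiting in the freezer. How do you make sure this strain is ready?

Most people outcross on OP50 and genotype, but that can miss a second mutation that only causes trouble on HT115. A broken copper importer can roughly double development time there and shrink broods, with no RNAi at all. We don't know how common such passengers are, so check. Raise your outcrossed lines, wild type and an independent allele on empty-vector HT115, and time them to mid-L4. Use bleached eggs, because even one percent OP50 can cover up the problem. Keep the lines that behave like the independent allele.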